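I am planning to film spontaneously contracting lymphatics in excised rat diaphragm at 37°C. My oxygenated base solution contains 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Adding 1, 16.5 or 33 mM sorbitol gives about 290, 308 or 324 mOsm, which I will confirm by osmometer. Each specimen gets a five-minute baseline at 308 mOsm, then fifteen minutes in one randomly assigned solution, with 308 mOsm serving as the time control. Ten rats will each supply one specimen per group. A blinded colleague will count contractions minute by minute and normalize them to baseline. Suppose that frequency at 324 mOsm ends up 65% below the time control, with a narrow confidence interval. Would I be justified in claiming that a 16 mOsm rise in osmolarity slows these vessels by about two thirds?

Your design leaves little room for the slowing itself to be false. Excised vessels can run down, and changing the bath can disturb them, but your time control goes through both. Randomization and blinded counting guard against bias, and each rat supplies every group, so a few sluggish animals cannot explain the difference. You also hold sodium, potassium, calcium and glucose constant, which matters for a rhythm driven by membrane currents.

The harder part is naming the cause. Going from 308 to 324 mOsm also doubles the sorbitol, from 16.5 to 33 mM. Which change are the vessels responding to? Sorbitol enters most cells slowly and is usually treated as inert, so water leaving the cells is the likelier explanation. But the osmometer only tells you about the solution, and nothing here tests whether sorbitol is inert in this tissue. Your 290 mOsm group cannot settle it either, because faster contractions there would fit both lower osmolarity and relief from inhibition by sorbitol.

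If sorbitol or its metabolism does affect the pacemaker, some of your 65% belongs to that compound, and someone raising osmolarity with another solute would see less slowing. Your confidence interval could be just as narrow, since every treated specimen would share the same extra effect. With a rise of about 5% credited with removing two thirds of the contractions, that possibility deserves one direct test.

As it stands, you could claim that raising osmolarity by 16 mOsm with sorbitol lowers contraction frequency by about two thirds within fifteen minutes in this preparation. I expect the osmotic explanation to hold, though I am less sure that the size will carry over. Since you are still planning, take a fourth specimen from each rat and bring its 308 mOsm baseline solution to a measured 324 with sucrose, which is chemically different and stays outside cells. If it slows comparably, you can attribute the effect to the osmotic rise, for solutes that do not readily cross membranes.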